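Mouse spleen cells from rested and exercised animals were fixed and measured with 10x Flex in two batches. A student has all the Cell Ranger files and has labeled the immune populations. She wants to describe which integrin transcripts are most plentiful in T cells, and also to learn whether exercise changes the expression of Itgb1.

**1. What should she do first, and why?**

She should inspect the mean count of every integrin probe. To do so, she takes the raw probe-by-barcode matrix, keeps real cells, pools rested and exercised animals, and includes zeros in each mean. She then calculates r = probe mean / largest probe mean within the gene. If she wants fractional contributions, the denominator becomes the sum of that gene's probe means.

The gene matrix merges about three probe pairs and hides differences that can exceed a hundredfold. Often just one or two carry the signal. Two equally plentiful integrins could thus differ about threefold in their totals.

**2. How can she reduce this bias?**

She can discard probes whose r is less than 0.2, using a single list for both batches to avoid manufacturing a batch difference. For every cell, she computes gene value = total counts from kept probes / number of kept probes, and normalizes afterward. If she averaged over all designed probes, nearly silent ones would still drag their genes down.

Because 0.2 is a judgment call, she should plot the ratios and also test 0.1 and 0.3, remembering that ratios mean little for scarcely detected genes. She should tally the retained probes as well. About two per gene is a loose expectation with thin support, and she should not aim for it.

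**3. What must she check, and when should she keep the default sums?**

She should confirm that each important gene's leading probe marks the expected immune populations, because the highest signal could come from another transcript. She should look for useful signal from dropped probes in rare cells. Finally, she should compare her ranking with the default one and flag any conclusion that changes. Filtering and averaging has not been shown to be more accurate, and it does not reveal absolute transcript numbers.

For the effect of exercise on Itgb1, sums will usually do, since the same probe efficiencies apply in both groups and largely cancel. Models that require integer counts also need sums, because averages can be fractional.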